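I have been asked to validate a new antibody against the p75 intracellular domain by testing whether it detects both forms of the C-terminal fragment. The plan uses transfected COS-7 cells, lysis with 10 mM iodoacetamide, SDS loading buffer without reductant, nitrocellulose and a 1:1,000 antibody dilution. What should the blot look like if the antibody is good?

My first answer would be two bands, at 25–30 kDa and about 50 kDa. But I would be judging a detector with a sample that is only partly taken apart. Whatever stays bound up in larger material isn't delivered to the expected spot, and the detector gets blamed for its absence.

Without reductant, this fragment can run as a heavy smear with little monomer, probably because it aggregates. A perfectly good antibody could therefore look both dirty and selective for dimer, and I might reject it for faithfully showing what was on the membrane. I can't count on the iodoacetamide to prevent that.

A fair test needs 1% β-mercaptoethanol in the loading buffer, which clears the smear yet leaves the Cys257-linked transmembrane dimer. That number reflects a single laboratory's experience, so I'll bracket it with 0% and the normal 5%, heating all three alike and skipping lanes so that reductant can't diffuse between them. A good antibody should show two clear bands at 1% provided enough dimer is present, so I'll treat the cells overnight with a γ-secretase inhibitor to accumulate it. If only monomer appears I'll lower the reductant, and if the smear lingers I'll raise it a little, before passing judgement on the antibody.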